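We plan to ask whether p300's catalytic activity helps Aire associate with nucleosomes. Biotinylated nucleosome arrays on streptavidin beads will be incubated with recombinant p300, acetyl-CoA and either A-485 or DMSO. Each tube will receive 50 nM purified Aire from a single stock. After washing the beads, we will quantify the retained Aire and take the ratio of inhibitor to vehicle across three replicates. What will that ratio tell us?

Retained signal depends on the Aire supplied and the fraction captured: S = k × A × f, where k is the detection factor. The ratio between arms is therefore (A_drug/A_vehicle) × (f_drug/f_vehicle).

The first term matters when cells make the protein. In 4D6 cells, a day of A-485 slightly raises doxycycline-inducible Gal4DBD-CTT, a fusion bearing Aire's tail, so cellular comparisons call for immunoblots and, if levels differ, adjusted induction.

Here Aire is pipetted in, making that term 50/50 = 1. Run the pull-down as planned, and read the ratio directly as the change in binding.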